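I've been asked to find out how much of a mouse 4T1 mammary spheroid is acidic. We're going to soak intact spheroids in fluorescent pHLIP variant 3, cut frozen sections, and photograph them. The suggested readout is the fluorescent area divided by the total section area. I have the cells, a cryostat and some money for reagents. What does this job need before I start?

The fluorescence in a section comes from peptide that entered from the medium and stayed through washing. Acid makes pHLIP insert into membranes, but it can also label cells nonspecifically. Large HCT116 spheroids with little necrosis show a moderate nonspecific rim, a dip at 50-100 µm, and a much brighter core. That profile isn't established for 4T1, so I need to check whether a simple threshold would inflate my acidic area.

I'll start with 2 µM pHLIP for 24 hours and give separate spheroids the same dose of non-inserting K-pHLIP. Both sets get a fixable dead-cell stain. After two PBS washes, 4% paraformaldehyde and OCT embedding, I'll cut 5 µm equatorial sections, image at constant gain and exposure, and plot intensity against depth.

If signal tracks dead cells, I'll try younger spheroids. If the core is dim, I'll vary size and incubation time, and if both peptides label it, I'll measure pH independently. If a viable core takes up pHLIP alone, I'll go ahead and report the area labeled by pHLIP but not the control, divided by total section area.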